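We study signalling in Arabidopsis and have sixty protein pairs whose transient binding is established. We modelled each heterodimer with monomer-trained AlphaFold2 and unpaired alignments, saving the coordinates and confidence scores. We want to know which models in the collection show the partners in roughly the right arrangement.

When this network docks a pair wrongly, it usually folds both chains well but often leaves them barely touching. Whole-model pLDDT mostly reflects folding, so it says little about the pose. Interface pLDDT and pTM do better, about equally, but still confuse some roughly correct models with wrong ones.

Interaction energy sums over contacts between chains. A grazing contact should therefore score near zero and a packed interface strongly negative, which probably explains why energy separates them better. Because one clash can swamp that sum, clashes must be relieved without changing the pose. The procedure follows.

1. Run Rosetta FastRelax with backbone and side chains constrained to their starting coordinates and constraint ramping off.
2. Calculate cross-interface energy in InterfaceAnalyzer with REF15, and sort with the most negative first.
3. Treat about −16 Rosetta units or lower as probably correct, even with middling confidence.

Energy depends on interface size and relaxation protocol, and results across labs are mixed. Check both the cutoff and the advantage over confidence on similar solved complexes.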